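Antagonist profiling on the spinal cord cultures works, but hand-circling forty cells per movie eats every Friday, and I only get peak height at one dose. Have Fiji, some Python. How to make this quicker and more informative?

I'd automate the outlines with Cellpose and run several doses per coverslip.

- Segment each movie's average projection, correcting any drift first. Ending with 50 mM potassium helps pick out neurons.
- Threshold the total cell area too, and subtract cell bodies for a neurite mask. Compare block across all three, since cell bodies may miss dendritic NMDA receptor influx.
- Batch-extract background-subtracted ΔF/F0 in Python, saving peak, area, decay time and fraction responding.
- Repeat brief agonist pulses through five or six rising antagonist concentrations in half-log steps, then wash out. Run vehicle-only series to correct for rundown.
- Fit IC50 curves with SciPy, treating culture preparations as your replicates.

If responses desensitise, use one dose per coverslip. To stay in Fiji, StarDist plus a Multi Measure macro works well for rounded cell bodies.

Validate against three movies you've already circled, and save an outline overlay for every movie so mistakes take seconds to spot.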